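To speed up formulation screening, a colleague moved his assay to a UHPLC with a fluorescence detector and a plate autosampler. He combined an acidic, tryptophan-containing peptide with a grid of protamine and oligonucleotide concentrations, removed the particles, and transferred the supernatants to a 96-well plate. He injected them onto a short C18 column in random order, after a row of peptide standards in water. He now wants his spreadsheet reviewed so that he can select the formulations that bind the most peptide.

A ranking taken straight from this plate could penalise good formulations for their place in the queue. An acidic peptide can partly stay in a reversed-phase system and join the next injection, inflating a dilute well that follows a concentrated one. Retention is greatest with little protamine, so the water standards may also read low, depressing calculated loading. Randomising only scatters the carry-over, fluorescence detection does not prevent it, and a harsher gradient may leave it intact.

I recommend repeating the measurement as follows:

1. Transfer 190 µL of each particle-free supernatant to a fresh well. Particles must be gone, since more protamine could shift binding.
2. Fill further wells with 190 µL of standards, using four or more levels made independently twice.
3. Mix 10 µL of 1.5 mg/mL protamine into all of them, including those already rich in it. Every well then has at least 75 µg/mL.
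4. Check that the wells remain clear. For precipitation, try acidification before the addition and validate again. Confirm peak separation by UV at 215 nm, because protamine is essentially invisible at tryptophan fluorescence settings.
5. Run the strongest standard with and without the addition, following each with protamine alone. Hardly any peptide should appear after the supplemented standard.
6. Verify that response is level from 75 µg/mL to the greatest total protamine on the plate, and that peptide added to a real supernatant is recovered. Raise the addition if response still grows or carry-over continues.
7. Bracket the plate with standards, calibrate on their original concentrations, and rank by loading (%) = 100 × (1 − free concentration / applied concentration).

The protamine level is only a starting point. Its support is qualitative, from one peptide on one instrument, and ion pairing is an unproven explanation, so he should complete the checks before running the full plate.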